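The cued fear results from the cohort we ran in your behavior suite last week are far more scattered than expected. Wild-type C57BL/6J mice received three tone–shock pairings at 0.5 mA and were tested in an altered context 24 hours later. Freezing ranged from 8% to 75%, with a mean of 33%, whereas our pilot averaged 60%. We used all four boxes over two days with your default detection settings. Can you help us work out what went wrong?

My first suspect is the default detection settings, followed by uneven shock delivery. Your protocol should give good cued freezing in B6J mice, and if scoring is the problem, the data are recoverable.

Start by plotting freezing by box and day, then hand-score about a dozen videos blind, covering high and low freezers from every box. If still mice are being scored as moving, the altered context's lighting or inserts have probably pushed video noise above the motion threshold. Recalibrate each box against your manual scores, use the pilot's minimum bout length (commonly one second), and reanalyze everyone.

If the manual scores agree with the software, watch the training videos. Every shock should produce an obvious run or jump. Weak reactions clustered in one box suggest a fouled grid, loose cable or faulty shocker. Measure the current at the bars with a shock tester, and clean and dry the grids between animals, since urine and droppings can short them.

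If shock reactions look uniform, check the tone next. A quiet speaker or wrong protocol file would produce little change in freezing at tone onset. Measure each box with the test inserts fitted, aiming for your pilot's level, typically 75 to 80 dB. Also confirm that both analyses cover the same tone periods, because including baseline would lower the mean.

Differences by day or running order point instead to handling or disturbance, such as cage changes, noise or returning tested mice to waiting cagemates. Next time, handle for three days, allow 30 to 60 minutes to settle outside the testing room, and use a separate holding cage afterward.

Exclude animals only for a documented equipment fault. Retesting is a weak substitute because the first test starts extinction. If nothing turns up, run eight naive mice, two per box, under the pilot's exact conditions before committing another cohort.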